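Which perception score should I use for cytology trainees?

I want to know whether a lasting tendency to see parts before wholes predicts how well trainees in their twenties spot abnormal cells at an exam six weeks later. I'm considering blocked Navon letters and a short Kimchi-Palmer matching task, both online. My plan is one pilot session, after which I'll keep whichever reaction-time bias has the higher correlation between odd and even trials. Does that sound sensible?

Best answer: Your score has to hold for six weeks, but your pilot never looks beyond one sitting. With these tasks, that can reverse your choice.

In young adults online, Navon reaction-time bias retests at about 0.4 after a week, against about 0.7 for single-match reaction-time bias. Their uncorrected split-halves are roughly the reverse, though that gap is less firmly established. Your interval is longer, so check it directly.

1. Recruit about 60-75 people resembling your trainees, and give them both tasks twice, six weeks apart. This is the change that matters most.

2. For matching, randomly mix 32 trials where only one option matches with 32 where one matches locally and the other globally. Display the reference for 250 ms, leave a 250 ms blank, and keep the options up until the response.

3. Calculate single-match bias as median correct local reaction time minus median correct global reaction time. Also average the free choices, with global as +1 and local as -1, since this preference repeats well over a week. Skip matching accuracy and free-choice speed, which retest no better than Navon. Score Navon exactly as you would in the main project.

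4. For each score, correlate session one with session two, and odd trials with even trials. Bootstrap both correlations with 1,000 resamples of participants, keeping each person's data together.

5. Don't treat a low split-half as an upper limit. It tends to understate full-length reliability, and the corrected value, 2r / (1 + r), is still imprecise with few trials.

6. Revise and recheck any task you still want whose score retests near 0.3-0.4. Where it is short and also splits badly, adding trials is a reasonable first attempt, although it has not been shown to work.

Matching and Navon capture different biases, so state which one your prediction concerns. Then predict exam performance from a score that retests near 0.7 at six weeks, even if it loses the odd-even comparison.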